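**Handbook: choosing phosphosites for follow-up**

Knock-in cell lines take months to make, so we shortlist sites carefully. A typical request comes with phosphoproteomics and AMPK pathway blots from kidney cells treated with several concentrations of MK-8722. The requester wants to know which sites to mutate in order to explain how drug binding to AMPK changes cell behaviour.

1. Find the lowest concentration with strong ACC and raptor phosphorylation and little change at AMPK Thr172, usually no more than about 1 µM. This pattern best reflects allosteric activation.
2. Draw the shortlist from that sample. Larger doses may yield more hits, but a few micromolar can recruit AMP signalling, and 10 µM can suppress respiration.
3. Hold back sites that appear only once Thr172 climbs, because they may report energy stress.
4. Do not reinstate them on knockout evidence, since activation through stress requires AMPK too.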